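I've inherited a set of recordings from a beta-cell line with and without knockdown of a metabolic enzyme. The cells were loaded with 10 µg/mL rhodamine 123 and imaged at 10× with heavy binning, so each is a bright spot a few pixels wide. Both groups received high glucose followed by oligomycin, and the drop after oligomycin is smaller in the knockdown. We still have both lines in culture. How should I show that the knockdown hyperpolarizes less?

Leave the oligomycin step in those recordings uninterpreted. Each spot is dominated by light from mitochondria, which oligomycin can reduce independently of voltage. Your groups could differ simply in that dimming, and no rescaling will separate it from a true response. You need to see the nuclei, whose dye concentration follows the cytosol's.

Repeat the experiment with a 60×, NA 1.4 objective at about 0.2 µm per pixel, finishing with 1 µM FCCP. Isolate the mitochondria with a spatial high-pass filter, then use a maximum projection of all filtered frames to select nuclear areas they never visit. Return to the unfiltered frames, subtract background, and express each area's intensity relative to baseline. Verify that it climbs in FCCP.

For each line, inspect this readout beside the filtered mitochondrial and whole-cell signals. Accept hyperpolarization only where the nuclear signal also drops.

Even then, the size of the drop depends on mitochondrial content and starting potential, either of which your knockdown might alter. Confirm any group difference using calibrated, nonquenching TMRM with a plasma membrane potential indicator.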